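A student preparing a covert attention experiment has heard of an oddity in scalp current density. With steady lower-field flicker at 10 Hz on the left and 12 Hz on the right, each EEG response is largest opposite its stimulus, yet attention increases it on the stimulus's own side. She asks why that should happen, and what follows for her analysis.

Write the unattended response at electrode e as U(e), and the attended response as U(e) + D(e). Pooled selection finds the maximum of U + D/2, which need not be the maximum of D. Uniform amplification would align them, but nothing requires attention to amplify uniformly.

Attention might broaden the topography, or intrinsic alpha, stronger on the attended side, might lock to the flicker. Neither explanation is established.

Either way, D must be located directly. Compute it everywhere for each participant and tag, then run a two-tailed, whole-scalp cluster-based permutation test.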